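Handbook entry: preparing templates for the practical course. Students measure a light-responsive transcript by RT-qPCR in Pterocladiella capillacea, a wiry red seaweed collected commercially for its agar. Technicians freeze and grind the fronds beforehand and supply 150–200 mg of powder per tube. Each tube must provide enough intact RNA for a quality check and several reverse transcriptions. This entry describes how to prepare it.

1. Choose guanidine and silica. CTAB with lithium chloride mainly benefits phenolic-rich browns, and in agar producers it typically recovers severalfold less RNA. Abundant agar does not call for a specialist kit.
2. Vortex frozen powder for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA. Speed matters because thawing lets RNases act.
3. Centrifuge for five minutes at 15,000 g at room temperature to remove debris.
4. Mix the clear supernatant with one volume of absolute ethanol so that RNA binds, and load a silica RNA column. Spin for one minute at 8,000 g.
5. Remove contaminants with one 400 µL wash of 3 M sodium acetate and two 500 µL washes of 70% ethanol, spinning likewise.
6. Drive off ethanol for five minutes at 13,000 g, then elute in 20 µL of water.
7. Apply DNase, since genomic DNA can also amplify.
8. Rehearse in triplicate on one powder, because evidence across species is limited. Require adequate yield and a 28S/18S ratio of at least 1.0.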